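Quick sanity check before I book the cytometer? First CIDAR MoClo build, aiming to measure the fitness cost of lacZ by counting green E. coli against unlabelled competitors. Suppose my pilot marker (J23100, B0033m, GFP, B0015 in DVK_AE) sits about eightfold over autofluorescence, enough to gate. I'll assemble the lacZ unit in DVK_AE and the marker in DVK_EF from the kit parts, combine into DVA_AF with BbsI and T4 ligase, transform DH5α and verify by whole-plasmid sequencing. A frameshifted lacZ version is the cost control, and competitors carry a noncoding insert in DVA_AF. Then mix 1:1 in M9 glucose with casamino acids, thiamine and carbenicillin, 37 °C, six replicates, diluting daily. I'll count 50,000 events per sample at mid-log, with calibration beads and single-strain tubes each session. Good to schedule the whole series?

Counting green cells only works if the finished strains stay distinguishable from the competitors, so I am checking how far the pilot carries over. The assembly logic is fine, since AE and EF units join into DVA_AF, and the switch from kanamycin to carbenicillin selects the new backbone. GFP has its own cost, but the frameshifted strain shares it, so the comparison should isolate the cost of making full-length LacZ. Both competitors are resistant, and DH5α gets its thiamine.

The pilot marker, though, is not quite the one you will use. Moving from DVK_AE to DVK_EF swaps the A fusion site for E immediately upstream of J23100. That promoter begins essentially at its −35 element, so those four bases and their neighbours lie where they can affect RNA polymerase binding. In the final plasmid, the marker also follows the lacZ unit and sits in a different backbone. Sequencing will confirm the design without telling you its brightness.

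That matters because B0033m is a weak ribosome binding site, and eightfold leaves limited room for broad single-cell distributions. A drop of roughly two- or threefold could push the dim tail into the unlabelled gate. If LacZ production lowers GFP further, the test strain would be miscounted more than the frameshifted control, and changes in brightness across passages could look like selection. Beads only track the instrument, while single-strain tubes would expose the overlap after the series had begun and might not allow a reliable correction.

I would add one precaution before scheduling everything: run a short session with both finished DVA_AF strains and the competitor, alone and in known mixtures, at mid-log in the competition medium. If they separate cleanly and return the expected ratios, proceed; otherwise, rebuild the marker in both with a stronger ribosome binding site. I cannot predict the size or direction of the shift, but I am fairly sure the risk of relying on the AE pilot justifies that check.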